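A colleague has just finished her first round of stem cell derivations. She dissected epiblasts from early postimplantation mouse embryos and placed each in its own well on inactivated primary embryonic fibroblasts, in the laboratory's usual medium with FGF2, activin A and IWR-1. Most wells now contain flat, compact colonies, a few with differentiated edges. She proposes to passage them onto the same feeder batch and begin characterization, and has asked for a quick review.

Passage the undifferentiated colonies onto the same feeders, as proposed, before they become crowded. Nothing here calls for a change of culture system.

Primary fibroblasts do become a concern when stage X chicken blastoderm is grown in FGF2 with WNT inhibitors. Those cells mostly differentiate on them, and the better starting point is inactivated STO cells with IWR-1, XAV-939 and about 4 ng/mL FGF2. Her medium looks similar, but her embryos are mouse. Primary embryonic fibroblasts are a well-established support for mouse epiblast stem cells, and flat colonies with occasional differentiation at the margins are normal in early outgrowths.

She should trim away the differentiated regions, transfer small clumps, and continue daily feeding at the laboratory's normal growth factor concentrations. Keeping each embryo's culture separate will let her report established lines divided by epiblasts plated. She can then confirm OCT4, SOX2 and NANOG expression, test differentiation into the three germ layers, and freeze early stocks. The plan is sound and can go ahead.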